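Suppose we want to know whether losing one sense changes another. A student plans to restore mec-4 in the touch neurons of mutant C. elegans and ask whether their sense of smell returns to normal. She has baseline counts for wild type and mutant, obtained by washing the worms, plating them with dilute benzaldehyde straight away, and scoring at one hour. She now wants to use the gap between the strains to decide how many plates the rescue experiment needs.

She needs to measure that gap again first. Washed mec-4 worms huddle together for roughly 15 minutes, while wild type sets off up a fresh gradient. That should make the mutant look worse than it is, and a rescue that merely stopped the huddling could look like a change in smell. Dropping worms at the origin won't help, because the late starters still met an older gradient.

So give every line the same start. Plate the worms without odorant or azide, remove the liquid, wait 15 minutes, and see that they have separated. Only then spot 1 µL of odorant opposite 1 µL of solvent. Five minutes later, put 1 µL of 1 M sodium azide on each spot. Leave all plates for the same period, over two hours, at 18–22°C. Count paralyzed worms in equal areas at the spots, and take (odor − control) / (odor + control).

The bias is inferred and its size is unmeasured, so she cannot adjust her old counts. Her sample size should come from the new gap and its variation between plates.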